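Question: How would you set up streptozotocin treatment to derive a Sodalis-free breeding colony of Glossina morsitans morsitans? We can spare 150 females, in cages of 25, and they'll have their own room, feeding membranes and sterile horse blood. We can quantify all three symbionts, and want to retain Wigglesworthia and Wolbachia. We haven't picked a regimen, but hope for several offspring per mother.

Best answer: Reinfection from the parent colony is the common fear, and your separate room and feeding supplies deal with it. Think instead about the fact that the individuals taking the drug are also your breeding stock. An antimicrobial can leave exactly the community you want inside a host that it has made infertile, because microbial assays don't report on host organs. Choosing a regimen from your three symbiont counts could thus cost you every birth after the first.

That is what 2.5–20 µg per ml of blood does. The ovaries atrophy, probably from a direct effect of streptozotocin, and deposition halts after one cycle although Wigglesworthia looks entirely normal.

Feed just 0.5 µg/ml, starting at emergence and continuing in every meal through reproduction. Mothers remain productive on this, and it is in their offspring that you should look for clearance. Leave one cage untreated and compare larvae per living female, cycle by cycle, at least through the second. Throw no pupae away. Let Sodalis qPCR and microaerophilic culture, with untreated flies as positives, decide which cohorts you intercross on ordinary blood.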